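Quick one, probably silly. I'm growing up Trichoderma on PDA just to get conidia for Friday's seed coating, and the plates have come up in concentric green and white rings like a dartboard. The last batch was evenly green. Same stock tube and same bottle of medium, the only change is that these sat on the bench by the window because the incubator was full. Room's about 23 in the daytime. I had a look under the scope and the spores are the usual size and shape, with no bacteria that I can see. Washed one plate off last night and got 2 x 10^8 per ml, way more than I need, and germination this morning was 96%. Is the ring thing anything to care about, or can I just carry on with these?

Carry on with them, they're fine. The rings are Trichoderma's normal response to day and night. Light triggers sporulation, so the colony lays down green bands as it grows, with the daily temperature swing by the window perhaps contributing. Normal spores, a good yield and 96% germination are what matter for coating.

For Friday, I'd do this:

1. Keep the remaining plates at room temperature, out of direct sun, which can overheat them. The white bands may green up in the meantime.
2. Harvest fresh on the day in sterile water with about 0.01 to 0.05% Tween 80. Last night's suspension is a reasonable backup if refrigerated, but recheck its germination before use.
3. Filter through sterile Miracloth or gauze, so that mycelium from the white bands doesn't end up in the coating.
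4. Count and dilute to your usual dose. If that is 1 x 10^7 per ml, a wash like last night's needs a 1 in 20 dilution. Keep swirling as you coat, because conidia settle.

If you want a germination figure for the actual coating batch, spread a drop on agar on Friday and score 100 spores the next morning. Jot down that these plates grew in daylight, and go back to the incubator if you want evenly green ones next time.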